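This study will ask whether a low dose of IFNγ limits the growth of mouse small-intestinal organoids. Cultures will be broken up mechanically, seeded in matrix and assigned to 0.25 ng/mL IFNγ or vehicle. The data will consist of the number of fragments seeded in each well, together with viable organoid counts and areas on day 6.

All wells will start in normal growth medium and receive IFNγ or vehicle 90 minutes later. Given at seeding, an otherwise tolerated dose can stop some fragments from establishing, which would be easy to mistake for growth inhibition. At this dose and in these cultures, the wait avoids that loss.

We will report viable organoids per seeded fragment separately from area per organoid. Seeding and dosing times will be logged, and only wells dosed after the full 90 minutes will enter the growth comparison.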